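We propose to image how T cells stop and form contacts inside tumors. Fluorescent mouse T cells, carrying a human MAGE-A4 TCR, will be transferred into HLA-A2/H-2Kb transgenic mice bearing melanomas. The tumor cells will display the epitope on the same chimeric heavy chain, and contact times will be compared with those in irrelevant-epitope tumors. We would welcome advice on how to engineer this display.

Reviewers will ask whether mouse CD8 can engage a human class I molecule, but the Kb α3 domain in your chimera answers that.

That solution does leave you designing around a protein that is neither human nor mouse. Conventions inherited from either side aren't assured of working in such a composite, and physically attaching a ligand is no proof that its receptor will see it.

You would probably reach for a single-chain trimer containing mouse β2m and either Y84A or the disulfide trap. Both can leave a functional TCR totally unstimulated on this heavy chain, and the reason hasn't been established. T cells would then move alike through both kinds of tumor, and you might conclude that the microenvironment prevents stable contacts when there was nothing recognizable to stop for.

Please specify a trimer with human β2m, unaltered Y84 and H74L, numbered on the mature chain. It should run from the human β2m leader straight into the epitope, then through a 15-residue glycine-serine linker lacking cysteine, mature human β2m and a 20-residue glycine-serine linker to the membrane-anchored chimera. Describe it as the best-supported starting point, without crediting any single change, since their contributions are unresolved and support comes from one epitope and TCR family. Make imaging conditional on a culture pilot, which should show surface human β2m on both lines, with killing and cytokine release directed only at the MAGE-A4 line.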